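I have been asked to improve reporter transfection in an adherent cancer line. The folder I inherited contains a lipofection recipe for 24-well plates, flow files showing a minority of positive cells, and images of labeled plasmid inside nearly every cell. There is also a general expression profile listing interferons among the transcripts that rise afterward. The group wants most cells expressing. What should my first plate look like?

Percent positive can rise as plasmid dose falls when cells sense foreign DNA strongly. Mine already receive plenty, so adding more may only strengthen defenses that suppress expression. That mechanism is unproven, but I can test the dose directly.

I will run triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg per well, since the optimum could be tenfold below standard. My lipid volume stays fixed. I will leave out filler vector because it could provoke the same sensors. After flow at 24 and 48 hours, I will keep the smallest dose that matches the best positive fraction.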